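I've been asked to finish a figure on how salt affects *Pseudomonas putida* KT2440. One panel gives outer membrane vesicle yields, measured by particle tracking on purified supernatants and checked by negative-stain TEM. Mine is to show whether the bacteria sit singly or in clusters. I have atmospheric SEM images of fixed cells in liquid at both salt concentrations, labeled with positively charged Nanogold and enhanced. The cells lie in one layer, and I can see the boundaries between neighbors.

Most people would simply score the clusters in the existing gold images, and I think that is right here.

I would hesitate if the vesicle yields came from those pictures too. Surface gold tends to leave vesicles faint, presumably because each receives so little metal, and a real difference between conditions can disappear. That job needs the lipid built up with two rounds of osmium bridged by thiocarbohydrazide, followed by uranium and lead. Our yields were measured separately in the supernatant, though. My panel depends only on cell boundaries, which gold shows well.

I'll therefore define a cluster as three or more touching cells, code the filenames, and score evenly spaced fields. For each culture, I'll divide the cells in clusters by all cells counted. I'll also record surface coverage, since a crowded window produces more accidental contacts.

The legend will say that the panel shows cell arrangement next to the film and that vesicles were quantified independently. I don't need to stain anything else.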